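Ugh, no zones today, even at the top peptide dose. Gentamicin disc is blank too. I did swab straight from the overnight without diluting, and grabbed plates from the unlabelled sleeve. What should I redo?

Redo the assay with known Mueller-Hinton plates and a diluted inoculum. With gentamicin blank too, today's run says nothing about your peptide.

- I suspect the plates most. The wrong medium, especially a salty or acidic one, can badly weaken gentamicin and cationic peptides. Use labelled plates about 4 mm deep.
- The undiluted overnight probably contributed, although alone it usually shrinks a gentamicin zone rather than erasing it. Adjust to 0.5 McFarland (OD600 about 0.1), ideally from fresh colonies, and swab within 15 minutes.
- The discs could be dead, or the culture resistant or contaminated. Use an in-date cartridge and streak the culture to check purity.

If you have spare plates, run diluted and undiluted culture on both the known and mystery agar, each with a gentamicin disc. That separates the first two causes overnight. Put peptide and its solvent control only on the known plate with diluted culture, to save material, and read at 16 to 18 hours.

If gentamicin still fails there, restart from the frozen stock and check the discs against E. coli ATCC 25922, which should give 19 to 26 mm with 10 µg. If gentamicin recovers but the peptide stays blank, try broth microdilution, since many peptides diffuse poorly.

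All this assumes that a lawn grew. If the plates are bare, suspect antibiotic in the mystery agar.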